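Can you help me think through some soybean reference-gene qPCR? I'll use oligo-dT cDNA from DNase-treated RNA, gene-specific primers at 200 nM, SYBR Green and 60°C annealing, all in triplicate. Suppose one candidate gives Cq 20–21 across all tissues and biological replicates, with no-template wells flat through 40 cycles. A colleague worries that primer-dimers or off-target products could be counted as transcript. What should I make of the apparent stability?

SYBR Green reports any double-stranded DNA, so your colleague's mechanism is real. But the no-template wells contain the same primers, dye and polymerase and stay flat for 40 cycles. Dimers would have to appear about 20 cycles earlier in your samples, roughly a millionfold difference, to explain the signal. That is implausible.

Those wells cannot test products that need template. Residual genomic DNA is unlikely to approach Cq 20 after DNase treatment, and an unrelated transcript would need to be both abundant and efficiently misprimed at 60°C. The more credible possibility is a near-identical homeolog, since soybean's genome is extensively duplicated. Co-amplification would affect a claim about one locus, but a stable summed signal still works for normalisation.

Carryover from the DNase step could alter cDNA yield, because its magnesium can fragment RNA during heating unless chelated. With identical handling, though, it is hard to see this cancelling real tissue differences so neatly.

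I would take the stability as real, given equal RNA input: this is an abundant transcript varying by about twofold at most, and a good reference candidate for these tissues. Confirm a single melt peak, the expected product size and a negative no-RT control, and check the primers against the homeolog.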